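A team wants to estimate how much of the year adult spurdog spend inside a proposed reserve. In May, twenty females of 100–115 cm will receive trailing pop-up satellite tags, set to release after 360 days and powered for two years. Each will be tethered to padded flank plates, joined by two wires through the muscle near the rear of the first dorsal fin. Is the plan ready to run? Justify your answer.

Model answer: Battery life is the usual concern on a long deployment, but two years of power covers this one comfortably.

The weakness is that a load will hang for many months from narrow fastenings held only by soft tissue. Such tissue can withstand a brief tug yet slowly give way under a much smaller, persistent pull, so a fastening that seems secure at first may eventually work its way out.

Here the fastenings are the wires, and the muscle around them is thin. In spurdog they can migrate through it, probably because of the tag's drag, until the harness comes away at about six to seven months. Records begun in May would therefore tend to stop around November or December. If the sharks summer in the reserve and winter elsewhere, the team would overestimate how much of the year it protects them.

The plan is not ready until the plates are moved forward, so that the front wire crosses the cartilage at the base of the first dorsal spine. No exact depth is established, so the team should first dissect a carcass of similar size. On each shark, they should position the front holes over the spine's base and push a hollow needle from flank to flank through the cartilage, which resists more than muscle, avoiding the hard spine and the vertebral column below. The rear needle goes parallel to it through muscle, one hole spacing behind, and the wires are then drawn through and secured.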